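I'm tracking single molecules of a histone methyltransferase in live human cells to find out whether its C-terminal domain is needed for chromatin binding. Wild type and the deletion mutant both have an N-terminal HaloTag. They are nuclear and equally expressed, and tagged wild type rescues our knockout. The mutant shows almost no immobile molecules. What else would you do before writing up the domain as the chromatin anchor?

I would move HaloTag to the C-terminus of both proteins and repeat the tracking. In its present position it could be shielding a second chromatin-binding patch. Wild type would tolerate that because it still has the C-terminal domain, whereas the mutant would have nothing to hold on with. Your rescue, expression and localization controls would all look fine.

Check the whole sequence for predicted DNA contacts, then compare the mutant's bound fraction with wild type's for each orientation. If the two comparisons disagree, settle the matter with untagged proteins, using chromatin fractionation and an antibody against a shared region.

To claim direct DNA binding, also titrate purified, tag-free proteins against about 1 nM labelled 20, 40 and 60 bp duplexes, matched for buffer and GC content. Compare KD(mutant)/KD(wild type) across them, because a short duplex can mask a real contribution. Check whether the deletion breaks up an oligomer as well.

This problem is possible, but its frequency is unknown. Describe the domain as necessary only if the loss persists across tag arrangements and DNA lengths. If binding is merely reduced, say that the domain helps.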